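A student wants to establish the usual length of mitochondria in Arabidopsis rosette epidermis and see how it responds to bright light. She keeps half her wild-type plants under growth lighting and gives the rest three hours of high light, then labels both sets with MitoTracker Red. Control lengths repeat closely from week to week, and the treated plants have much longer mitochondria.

**1. The usual approach takes the stained controls as normal, which risks overstating native length. Why doesn't repeatability protect her?**

MitoTracker Red can give larger, more drawn-out mitochondria than encoded markers give. Repeating the procedure repeats any distortion, so her weekly agreement demonstrates only precision.

**2. What should she measure instead?**

She should image undyed plants from a stable matrix reporter line, matching cell layer and lighting, and average the plants' median lengths. A second reporter on the outer membrane guards against marker effects. As the dye's influence is not well characterized, she can gauge it by staining some reporter plants and mock-staining others. With both measured through the reporter, the percentage bias is 100 × (stained / mock − 1), with a confidence interval calculated across plants.

**3. Must she discard the light result?**

No. A strong response can remain visible between groups stained identically, so her data support elongation under high light. The dye might not affect both groups equally, however, so she should take the size of the response, like the starting length, from unstained reporter plants.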